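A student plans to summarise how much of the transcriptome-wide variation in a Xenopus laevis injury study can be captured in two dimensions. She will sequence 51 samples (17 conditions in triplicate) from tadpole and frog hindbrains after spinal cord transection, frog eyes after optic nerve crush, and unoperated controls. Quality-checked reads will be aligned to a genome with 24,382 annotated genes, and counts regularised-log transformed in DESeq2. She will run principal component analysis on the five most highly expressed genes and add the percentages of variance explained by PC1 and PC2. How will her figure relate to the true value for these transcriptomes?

I first need to ask what her percentages are percentages of. PCA divides up only the variance it is given, so her denominator is the variance of five genes. Five genes give at most five components, and the top two must explain at least 40% even if the genes are unrelated. The full matrix of 51 samples has up to 50 components, for which the corresponding floor is 4%.

Could those five nevertheless represent the rest? Selecting by abundance favours things such as mitochondrial, housekeeping or dominant tissue transcripts, which tend to move together with tissue, stage or preparation. They also have very little counting noise. The regularised log damps noise in weakly expressed genes, but it cannot restore the many independent injury and time responses in the 24,377 genes she discards.

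I would usually worry little about the gene cutoff, since strong differences between eye and hindbrain, or tadpole and frog, should give similar clusters with 500 or 5,000 genes. Those differences may make the true two-component share fairly high, and may even separate her samples using five genes. But a similar picture does not imply a similar percentage, and the variance omitted here is nearly all of it.

I therefore expect her figure to be an overestimate, roughly 90% or more, although the size of the gap needs the data. She should run PCA on all expressed genes and report that sum. In DESeq2's plotPCA, this means raising ntop, because the default uses only the 500 most variable genes.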